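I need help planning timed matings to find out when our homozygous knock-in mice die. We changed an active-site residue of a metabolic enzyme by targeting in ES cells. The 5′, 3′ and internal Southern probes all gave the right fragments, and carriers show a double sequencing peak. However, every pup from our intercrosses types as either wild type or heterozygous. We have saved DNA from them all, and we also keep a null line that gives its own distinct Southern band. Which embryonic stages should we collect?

Your homozygotes may be alive and labelled as heterozygotes. If targeting made a tandem duplication larger than the probed fragments, one chromosome supplies both the targeted and normal bands, and both bases. An animal with two such chromosomes would still type as heterozygous. Too little is known to say how likely this is, but your saved DNA can test it.

1. Measure dosage before collecting embryos. Run digital PCR on the mutated exon, with an assay indifferent to the mutation, and on a reference locus. Copies equal 2 × (pup target/reference) ÷ (wild-type target/reference). Clean heterozygotes have two. With a duplication, heterozygotes have three, at two normal per mutant, and homozygotes have four. Do not rely on sequencing peak heights.

2. Cross carriers to your null line and blot the knock-in/null offspring. Replacement leaves only the targeted and null bands. A third, normal band reveals an extra copy. If that genotype is not recovered, rely on dosage.

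3. Should either test be abnormal, sequence the genome of a four-copy animal if you have one. Expect twice the usual depth across a duplication and about 50% mutant reads instead of 100%. Depth changes and junction reads give its limits and orientation.

4. Locate the mutant copy by pulsed-field Southern blotting. Cut at a rare site unique to the engineered copy, having predicted the sizes for each arrangement.

5. Determine what the allele makes in homozygous tissue, because normal enzyme could explain survival. Sequence cDNA, then quantify both proteins with a mutation-specific antibody and a total-protein assay, or by targeted mass spectrometry with labelled normal and mutant peptides. Neither total protein nor RNA proportions answer this alone. Check the interval for other genes, including those within introns.

If carriers have two copies and the shortage of homozygotes exceeds chance, go ahead. Start at mid-gestation and move earlier or later according to whether you find living homozygotes.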